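When locating a cleaved protein by immunofluorescence, it is natural to compare an antibody against all forms with one against a segment removed during processing, and to assign structures seen only with the first to the cleaved form. For tartrate-resistant acid phosphatase (TRAP) in MDA-MB-231 breast cancer cells, that mismatch appears even without detectable cleaved protein. Mock-transfected cells contain a little precursor, TRAP 5a, and no cleaved TRAP 5b detectable by blot. Yet a total-TRAP antiserum stains procathepsin K-positive vesicles that an antiserum against the precursor's loop misses. The total-TRAP signal is more punctate and correlates more strongly with procathepsin K. Cells that overexpress rat TRAP and are rich in 5b show the same kind of mismatch.

The vesicles may hold precursor whose loop is hidden by a closed conformation or a binding partner such as procathepsin K. That explanation isn't established, and the two antisera could instead differ in specificity or sensitivity.

Before assigning an isoform by subtraction, find control cells with precursor but no detectable cleaved form on a reducing blot, and stain them beside your experimental cells with each antibody at matched settings. One comparison that works is the coefficient of variation, 100 × standard deviation / mean pixel intensity, measured over each cell's cytoplasm in summed z-stacks, where higher values mean more punctate staining. Three-dimensional Pearson correlation with a compartment marker, procathepsin K in this case, also reveals the mismatch.

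Don't assume that a protease inhibitor gives you a cleavage-free control. In TRAP-overexpressing cells, cleaved TRAP persists after 24 hours with the cathepsin K inhibitor odanacatib at 100 nM, and its N-terminal fragment actually increases.

The mismatch is known for this pair of rabbit antisera in MDA-MB-231 cells fixed with 4% paraformaldehyde and permeabilized with 0.1% Triton X-100. Whether it extends to other proteins, antibodies, cells or preparations isn't established, so run the control there too. Subtraction remains reasonable as a provisional assignment when the control stains brightly enough to judge and the mismatch appears only alongside cleavage. The concern does not apply when a validated reagent detects the cleaved form directly.

If the control is missing or shows the mismatch, report the vesicles as stained by the total-protein antibody and leave the isoform unassigned, even when a blot of your experimental cells shows plenty of the cleaved form.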